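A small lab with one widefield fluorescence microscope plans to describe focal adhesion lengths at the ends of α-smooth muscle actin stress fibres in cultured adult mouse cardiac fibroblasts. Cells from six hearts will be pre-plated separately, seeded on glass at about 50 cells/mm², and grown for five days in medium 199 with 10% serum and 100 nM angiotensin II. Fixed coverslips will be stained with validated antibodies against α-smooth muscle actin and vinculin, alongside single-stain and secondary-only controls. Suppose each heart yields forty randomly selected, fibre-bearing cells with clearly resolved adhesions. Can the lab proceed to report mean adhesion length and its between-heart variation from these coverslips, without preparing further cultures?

To measure adhesions this way, we need flat, well-spread cells that put α-smooth muscle actin into stress fibres and anchor them in plaques comfortably larger than the optical resolution. Adult cardiac fibroblasts start with little of this actin, but rigid glass and serum drive them towards myofibroblasts within days, and angiotensin II pushes the same way. We might worry that sparse mouse cultures would grow or differentiate poorly, but forty fibre-bearing cells from every heart show that we have the material.

Next we consider the optics. Widefield imaging struggles in thick specimens, whereas these adhesions lie against the coverslip under thin cytoplasm. They are typically several micrometres long, against a resolution of roughly 0.3 µm with a good objective, and we are told that they are clearly resolved. Confocal imaging would add little. Actin signal leaking into the vinculin channel could lengthen a plaque along its fibre, but the single-stain controls already test for that, while validated antibodies and secondary-only controls cover nonspecific staining.

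Glass and serum certainly influence adhesion size, and choosing fibre-bearing cells excludes the less activated ones. Those would matter if we were inferring lengths in the heart, describing all fibroblasts or attributing an effect to angiotensin II. Our aim is to describe adhesions on these fibres in these cultures, so the sample matches the question.

Finally, we need independent replicates, and separate pre-plating preserves six. We can average within cells, then within hearts, and report the mean and standard deviation of the six values. With forty cells, the sampling error of each heart's mean is only about a sixth of the cell-to-cell standard deviation. The between-heart spread will be approximate and will include variation from isolation and culture, as it does for any primary preparation.

None of these risks threatens the intended description, so we can measure the existing coverslips and report the results without preparing further cultures.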